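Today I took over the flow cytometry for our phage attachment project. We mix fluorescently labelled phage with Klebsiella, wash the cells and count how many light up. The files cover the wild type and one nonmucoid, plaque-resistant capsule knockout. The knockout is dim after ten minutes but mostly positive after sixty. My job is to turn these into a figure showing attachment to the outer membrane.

Fluorescence tells me that phage stuck, without identifying what held it. Nonmucoid mutants, even ΔwcaJ, can keep large polysaccharide and accumulate phage slowly, whereas others that look identical barely bind.

Before labelling the figure, I will add a different capsule mutant, read both at 10 and 60 minutes at equal density, and examine their polysaccharide beside the parent's by SDS-PAGE with alcian blue. If only polymer-bearing cells brighten, I will suspect the polymer. Brightening without it would favour another receptor. Not every lab sees this pattern, so our own strains must decide.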